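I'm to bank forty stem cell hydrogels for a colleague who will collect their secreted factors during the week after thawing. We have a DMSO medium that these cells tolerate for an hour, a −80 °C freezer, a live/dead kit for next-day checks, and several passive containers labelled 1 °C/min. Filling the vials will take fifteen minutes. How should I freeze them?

DMSO toxicity is the obvious worry, but fifteen minutes is well within what the cells tolerate. I'm less happy that my only check comes early and asks so little. Something can look intact and still fail when made to work. A simulated urea crystal with automatically generated parameters has respectable dimensions after energy minimization, then collapses when run at room temperature.

My next-day stain is just as undemanding, and I could hand over green gels that secrete poorly. It can miss freezing injury that emerges as weak secretion, stalled growth and late death, probably from overfast cooling. Nor do the labels help, since containers with the same rating can differ about threefold in cooling time.

So I'll log a dummy vial in a fully loaded container over four runs, looking for about 30 minutes between −10 and −40 °C. If it's too quick, I'll add insulation and remeasure. With load and shelf fixed, I'll freeze pilot gels and compare dead fraction, total cells and IL-8 with unfrozen ones at 24 and 96 hours.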